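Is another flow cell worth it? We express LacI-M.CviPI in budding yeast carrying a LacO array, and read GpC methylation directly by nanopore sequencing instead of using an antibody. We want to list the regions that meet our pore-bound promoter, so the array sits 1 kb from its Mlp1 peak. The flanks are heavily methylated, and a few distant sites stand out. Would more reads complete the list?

Build another strain first. Within about 3 kb of a pore attachment site, an array detects several-fold to over tenfold fewer distant contacts than one 6–9 kb away, probably because tethered chromatin explores little space. No sequencer can read marks the enzyme never deposited, and methylated flanks only demonstrate local activity. Reinsert the array 7–9 kb from the nearest Mlp1 peak, checking both directions. That spacing is a working choice, so sequence both strains to similar depth against an array-free control. Until then, treat your short list as possibly due to placement.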